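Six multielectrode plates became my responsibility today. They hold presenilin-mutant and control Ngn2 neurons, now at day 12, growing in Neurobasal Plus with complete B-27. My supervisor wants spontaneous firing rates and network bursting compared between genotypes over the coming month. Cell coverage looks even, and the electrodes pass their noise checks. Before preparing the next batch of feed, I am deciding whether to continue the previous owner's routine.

The endpoint here is electrical activity, which can be measured in complete medium. If I were comparing spare respiratory capacity, I would have wanted B-27 minus antioxidants from day 5, because the usual supplement may cover up a mitochondrial weakness. Even then I'd verify that with both feeds, as reports from different labs conflict. These plates are meant to tell us about firing, so I have no reason to withdraw anything. I'll keep the existing recipe and record both genotypes at matched ages and at the same interval after feeding.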